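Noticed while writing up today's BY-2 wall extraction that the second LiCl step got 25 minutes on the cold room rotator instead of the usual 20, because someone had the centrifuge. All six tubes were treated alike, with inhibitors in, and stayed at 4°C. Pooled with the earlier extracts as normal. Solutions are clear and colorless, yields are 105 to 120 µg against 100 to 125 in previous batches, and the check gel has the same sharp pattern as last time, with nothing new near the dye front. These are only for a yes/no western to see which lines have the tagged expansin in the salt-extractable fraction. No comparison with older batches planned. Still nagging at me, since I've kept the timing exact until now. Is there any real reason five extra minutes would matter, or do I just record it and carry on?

Record it and carry on. There is no real reason five extra minutes in LiCl at 4°C would matter here. The 20 minutes is a convenient time for salt to release ionically bound proteins, and comparable protocols extract for anything from minutes to overnight.

At most, you might release slightly more protein, which wouldn't change a yes/no result. Your yields are within the usual range, the gel shows no sign of degradation, and all six tubes had the same treatment, so there is nothing to repeat and no extra control to add.

A note such as "Second LiCl extraction 25 min instead of 20 (centrifuge occupied), all six tubes, 4°C, yield and gel as usual" covers it. Run the western as planned.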